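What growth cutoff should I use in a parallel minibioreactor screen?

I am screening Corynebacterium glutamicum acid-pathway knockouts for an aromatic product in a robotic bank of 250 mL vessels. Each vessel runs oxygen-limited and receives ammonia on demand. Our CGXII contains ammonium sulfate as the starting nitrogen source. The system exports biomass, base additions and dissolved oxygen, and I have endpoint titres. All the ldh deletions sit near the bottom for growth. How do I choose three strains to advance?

The usual approach is to drop the weak growers on the assumption that they cannot regenerate NAD+, but that can remove the best producer over a fixable medium effect. In CGXII without urea, Δldh may reach only half the parental biomass, and adding urea can close most of that gap.

Your vessels also receive different nitrogen supplies, because each gets ammonia in proportion to its acid output. Urea adds nitrogen and releases CO2, which might help recycle NADH through succinate formation. The mechanism remains open, so ample ammonium is no reason to skip the test.

1. Replace the cutoff with titre divided by dry biomass, taken at the same hour for all strains. Inspect raw titres too, since a tiny denominator flatters a strain. One that barely grows and barely produces, as a malate dehydrogenase knockout may, can go.
2. Assign replicate vessels to the parent and promising ldh deletions at 0 and 5 g/L filter-sterilised urea. Leave ammonium sulfate unchanged, and load acid to handle an early pH rise.
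3. Use identical fill volumes, stirrer speeds and gas flows. Probes reading zero can conceal very different oxygen supplies.
4. Log ammonia additions, and assay residual ammonium, organic acids and amino acids. Dosed nitrogen in g/L is approximately 14 × (lactate + acetate + 2 × succinate), with the acids in mol/L.
5. Look for growth and glucose consumption approaching the parent's with the product advantage intact. Repeat the acid analysis, as succinate and acetate may exceed parental levels.
6. Advance rescued candidates and the parent to fed-batch in the same supplemented medium. Pick on titre, yield and volumetric productivity, expecting a narrower lead than the screen implied.

Evidence for rescue is limited to Δldh, one product and one background, and the dose is not optimised. Your paired vessels will show whether it applies to your strains.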